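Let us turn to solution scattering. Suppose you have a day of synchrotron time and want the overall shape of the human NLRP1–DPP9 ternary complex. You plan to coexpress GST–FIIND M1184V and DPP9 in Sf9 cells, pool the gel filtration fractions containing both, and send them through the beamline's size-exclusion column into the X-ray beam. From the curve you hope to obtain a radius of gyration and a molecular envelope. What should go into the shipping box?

You should ship a sample made with a third construct. The ternary complex needs a free UPA as well as a complete FIIND, and self-cleavage provides too little in this coexpression. The two proteins pull down and coelute, but reinject them for SEC–MALS and you find essentially bare DPP9 dimer. Probably a weak binary complex falls apart during the run. That observation comes from light scattering, but your beamline has a second column too, so you risk a handsome envelope of DPP9 alone.

Coexpress SUMO–UPA, with SUMO joined directly to residue 1213, so that the cells' proteases expose the native N-terminus. Purify by GST capture, TEV cleavage and gel filtration. Then, at home, run SEC–MALS on Superose 6. You want a double peak with a front near 250 kDa, while 200 kDa means DPP9 by itself.

Laboratories get differing results here, so measure a small batch made without SUMO–UPA alongside. Unless that batch also proves to contain the full complex, ship the three-construct material and analyse the frames from the leading peak.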